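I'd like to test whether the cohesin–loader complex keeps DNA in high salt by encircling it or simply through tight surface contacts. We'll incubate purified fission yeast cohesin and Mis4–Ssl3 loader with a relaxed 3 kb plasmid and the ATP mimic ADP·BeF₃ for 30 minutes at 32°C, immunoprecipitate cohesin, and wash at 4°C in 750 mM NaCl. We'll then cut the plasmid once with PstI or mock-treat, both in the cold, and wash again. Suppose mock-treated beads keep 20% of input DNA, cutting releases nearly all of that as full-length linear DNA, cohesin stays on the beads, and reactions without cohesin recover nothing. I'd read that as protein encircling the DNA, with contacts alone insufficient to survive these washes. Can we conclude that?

Release by linearization indicates encirclement when the cut gives DNA an end to slide off without otherwise weakening its binding, so the question is whether your cut could do anything else.

With a supercoiled substrate it could, because cutting removes the twist and crossings that some proteins prefer. Your plasmid is already relaxed, and at 3 kb it is about twenty persistence lengths long, so circularity imposes little bending. A binding surface should see essentially the same DNA before and after cutting. Destroying a particular binding site is also implausible, since cohesin has no reason to sit at the single PstI sequence.

The digestion conditions could release DNA through buffer changes, extra time or loss of the nucleotide mimic, but the mock shares those. Nuclease degradation is excluded by the full-length product, and loss of the immunoprecipitate by cohesin remaining on the beads. The reactions without cohesin exclude circles simply sticking to the beads.

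ADP·BeF₃ deserves the most thought, because it can hold the ATPase heads engaged and let cohesin and loader grip DNA tightly, without completing the loading reaction that ATP supports. Such a grip might conceivably survive 750 mM NaCl. However, if those contacts were sufficient, they would still hold DNA that had been cut hundreds of base pairs away, and the linear product would stay on the beads. Nearly all of yours comes off. A clamp that lets DNA escape only by sliding to an end is itself encircling it. That enclosure could be formed by cohesin alone or together with the loader, and your claim doesn't depend on which.

So yes, those results would support your conclusion: the retained DNA is encircled by protein, and surface contacts alone are insufficient to hold it through these washes.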